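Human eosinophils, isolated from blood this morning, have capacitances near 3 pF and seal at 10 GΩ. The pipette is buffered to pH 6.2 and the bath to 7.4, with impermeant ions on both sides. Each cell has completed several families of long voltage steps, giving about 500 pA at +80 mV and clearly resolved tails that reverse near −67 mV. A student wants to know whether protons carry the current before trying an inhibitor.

A hasty reading would distrust these tails just because the cells are tiny, and would throw away the best evidence of selectivity. What matters is channel conductance relative to leak.

At reversal, the two currents cancel: gH(V − EH) + gL·V = 0. Hence Vrev = EH·gH/(gH + gL). When proton currents fall below about 100 pA, as often happens in tumor monocytic suppressor cells, leak can pull this value well toward zero. Such cells, which also seem to tolerate long steps poorly, need leak-corrected ramps and identification by pH response and a blocker.

For these eosinophils, EH = −59 × 1.2, or about −71 mV. Thus gH is 500 pA/151 mV, about 3.3 nS, against only 0.1 nS of leak. The bias is around 2 mV, and the cells tolerate stepping.

Take −67 mV at face value as support for proton selectivity. Confirm that tail reversal moves nearly 59 mV per unit at two other bath pH values. Then test the inhibitor with ordinary steps, reporting I(drug)/I(baseline) at plateau against time-matched vehicle controls.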